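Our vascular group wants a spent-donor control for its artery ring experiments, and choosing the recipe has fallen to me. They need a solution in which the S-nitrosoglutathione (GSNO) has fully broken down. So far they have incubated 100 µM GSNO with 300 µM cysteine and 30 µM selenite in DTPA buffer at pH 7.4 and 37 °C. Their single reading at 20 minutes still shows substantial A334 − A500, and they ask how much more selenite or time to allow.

Before changing the recipe, I need to know whether any donor is actually left. Their mixture may be spent within about five minutes. By 20 minutes, secondary products can have raised the signal again, even with A500 subtracted. Waiting would just extend that plateau, and extra selenite could make it higher.

I'll record GSNO alone, add selenite and then cysteine, and scan every 30 seconds for half an hour. From A = A334 − A500, I'll take the lowest point and compute (A_start − A_min)/A_start. If the signal climbs afterward, at least that fraction has decomposed. Loss of the 334 nm band will support completion, while a rise in raw A480 will point to products.

The better recipe may well use less selenite. I'll try 0.5, 1 and 3 µM, which can remove most or all of the GSNO with cysteine, although more slowly. Then I'll recommend the lowest dose that clears the band in a convenient time. These timings apply to buffer, so I'll repeat the scans if the group prepares the control in another medium.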